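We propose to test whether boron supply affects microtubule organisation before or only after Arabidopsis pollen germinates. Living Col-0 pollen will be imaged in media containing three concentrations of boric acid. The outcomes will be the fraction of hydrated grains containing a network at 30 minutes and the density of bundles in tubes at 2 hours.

Measure both outcomes with LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain that labels grains and tubes. A moderately bright homozygous line is suitable. Fluorescent tubulin, the obvious alternative, gives little filament signal in grains, even when a pollen isoform is expressed from its own promoter in its own mutant. It could thus hide an early boron effect. EB1 fusions driven by LAT52 show microtubules at neither stage.

Validate the reporter before collecting data, since findings with these constructs vary among labs. In standard medium, inspect two or three lines, plus any markers already held, at both sampling times. Require filaments that are abolished by 1.5 μM oryzalin in 15 minutes and retained in the DMSO control. Confirm that the selected line matches wild type in immunostaining, germination, tube elongation and fertility.

Score coded images, exclude unhydrated grains, and compare concentrations separately at each stage, treating independent pollen collections as replicates. Unless an existing marker passes validation at both times, base the whole analysis on MBD.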